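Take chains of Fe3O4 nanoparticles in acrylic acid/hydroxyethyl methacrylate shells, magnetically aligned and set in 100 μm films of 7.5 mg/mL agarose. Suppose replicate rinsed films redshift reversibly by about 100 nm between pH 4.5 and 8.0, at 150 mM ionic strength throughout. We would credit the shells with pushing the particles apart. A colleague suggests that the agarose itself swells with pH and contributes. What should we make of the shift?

The useful test of your colleague's idea is how much swelling it would take. The reflected wavelength scales with particle spacing and effective refractive index, so a 100 nm shift in a visible peak means roughly a 15 to 20% increase in spacing. For the agarose to do that by carrying the particles with it, the film would have to stretch by a similar amount along the chains. Even a 10 nm contribution would need roughly 2%.

Agarose has little means of doing so. It is an essentially neutral polysaccharide held in stiff, physically associated bundles. Its few sulfate groups stay ionized throughout your range, its carboxyl content is tiny, and 150 mM ionic strength screens what little charge there is. The shells, by contrast, are rich in acrylic acid groups that ionize over just this interval, drawing in counterions and water. They also sit directly between the particles and should produce a reversible redshift as pH rises.

A change in refractive index is no better as an explanation. The film is mostly water, and buffers at matched ionic strength differ in index by a few thousandths at most, worth roughly a nanometre or two.

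I would credit the shift to shell swelling that pushes the particles apart, as you propose. The agarose holds the chains in alignment and may slightly restrain their extension, but its own pH response should be negligible. Measuring the thickness of a particle-free gel at both pH values would document that for your colleague, though the interpretation does not need to wait for it.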